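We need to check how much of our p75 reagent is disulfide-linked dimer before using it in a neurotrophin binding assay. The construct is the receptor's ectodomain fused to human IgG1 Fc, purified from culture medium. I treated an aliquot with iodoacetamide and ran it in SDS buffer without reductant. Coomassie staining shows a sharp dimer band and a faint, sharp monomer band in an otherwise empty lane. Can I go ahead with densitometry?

Your construct is a soluble Fc fusion, so its chains are joined by accessible hinge disulfides, and it lacks the transmembrane segment containing Cys257. Reductant-free buffer is the right choice.

Trouble arises with the membrane-bound p75 C-terminal fragment, which can smear and lose monomer signal without reductant, probably by aggregating. There, 1% β-mercaptoethanol clears the lane while leaving the transmembrane dimer intact. Your lane has no smear to clear, and that addition could split the hinge and create monomer that was never in your preparation.

Proceed as you intended. Keep the iodoacetamide, heat all aliquots alike and load a short dilution series so that you can measure both bands within the stain's linear range. Include a fully reduced aliquot several lanes away to confirm that the upper band converts to single chains. Subtract local background, then divide dimer intensity by the sum of dimer and monomer intensities. Report this as the approximate fraction of stained protein that is covalent dimer, noting that the buffer contained no reductant.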